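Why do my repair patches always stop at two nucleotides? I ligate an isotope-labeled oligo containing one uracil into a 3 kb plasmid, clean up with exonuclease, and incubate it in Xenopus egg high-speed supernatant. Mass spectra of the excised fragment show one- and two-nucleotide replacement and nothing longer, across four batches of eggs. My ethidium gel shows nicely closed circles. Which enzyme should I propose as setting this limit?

Don't blame an enzyme yet. Ligation leaves your plasmid relaxed, which largely hides longer patches in this extract, despite its topoisomerases. With negative supercoiling, they may make up roughly two-thirds of products. Treat half your preparation with gyrase and ATP for about three hours at 37°C, mock-treat half, then phenol-extract and precipitate both. Confirm supercoiling on an intercalator-free or chloroquine gel, because your ethidium gel mainly shows closure. Assay the two side by side. The evidence for this effect is thin, so check it directly, and meanwhile claim the cutoff only for your relaxed substrate.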